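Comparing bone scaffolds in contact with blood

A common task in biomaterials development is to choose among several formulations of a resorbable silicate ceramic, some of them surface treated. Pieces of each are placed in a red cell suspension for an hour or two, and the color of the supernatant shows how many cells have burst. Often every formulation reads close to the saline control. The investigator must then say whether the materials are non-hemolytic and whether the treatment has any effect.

Neither question can be answered yet. A ceramic that dissolves or exchanges ions goes on changing the liquid around it. Formulations that look identical after an hour may range from almost no lysis to tens of percent after a day. The essential measure is therefore to read both times, each against controls of the same age.

Prepare separate triplicate tubes for 1 and 24 hours, preferably with blood from several donors. Include 3 and 8 hours if onset matters. Hold scaffold mass, volume and buffer constant. A reasonable, though unvalidated, starting point is 90 mg in 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline. Because cells deteriorate and ceramics shed particles, each time needs its own saline negative control, water-lysed positive control and cell-free scaffold blanks.

Incubate at 37 °C, pellet the cells, and centrifuge the supernatant again. Define A as absorbance at 541 nm minus absorbance at 700 nm, less the matching blank. Within each time point, calculate:

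Hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative)

Report both values and compare formulations on the later one. By convention, below 2% is non-hemolytic and above 5% is hemolytic, although these limits were devised for short tests. Mass loss is no substitute, since the scaffold that degrades most may lyse least.

Several checks protect the result. Appreciable overnight lysis in saline calls for fresher cells. Nearly complete lysis with every material calls for a lower loading or an intermediate time. Record supernatant pH, and incubate scaffolds with dilute lysate for 24 hours, because hemoglobin adsorption or breakdown can resemble protection.

Evidence for delayed lysis is limited, and its cause and onset are unconfirmed, so its size must be measured for each ceramic. Closed tubes lack plasma and fluid exchange and probably overstate damage. Late lysis justifies further investigation without proving harm in the body.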